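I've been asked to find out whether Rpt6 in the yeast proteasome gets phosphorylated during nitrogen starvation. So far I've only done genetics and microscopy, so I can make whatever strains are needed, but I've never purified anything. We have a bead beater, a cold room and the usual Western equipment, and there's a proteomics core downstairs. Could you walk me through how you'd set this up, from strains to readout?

I'd affinity purify proteasomes from growing and starved cells and have the core map the phosphorylation. Tag Rpn11 at its endogenous C terminus with 3xFLAG, leaving Rpt6 alone because its tail docks into the core particle and a tag on it might reduce the modification you want to measure. Check that the strain grows normally, and keep the untagged parent as a control. Talk to the core first, and practice once on unstarved cells.

Grow about a liter per sample to an OD600 of 0.8, wash, and shift to SD without ammonium sulfate or amino acids. Collect at zero, one and four hours in triplicate, since longer starvation sends many proteasomes to the vacuole. Harvest quickly and freeze in liquid nitrogen.

In the cold room, bead beat for six 30 second bursts, icing between them, in 50 mM Tris pH 7.5, 100 mM NaCl, 5 mM magnesium chloride, 10% glycerol and 2 mM ATP, which holds the complex together. Include phosphatase inhibitors and EDTA-free protease inhibitors. Spin at 20,000 g for 20 minutes, then rotate the supernatant with 50 to 100 µl of anti-FLAG resin for 90 minutes. Wash three times and elute with 150 µg/ml 3xFLAG peptide. Save some of every fraction so a FLAG blot can trace any losses.

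A Coomassie gel should show many bands between 20 and 110 kDa. Submit the eluate, asking for runs with and without phosphopeptide enrichment so you can normalize to total Rpt6. If coverage is patchy, try a second protease before trusting a negative. Confirm sites with alanine mutants, using a plasmid shuffle because RPT6 is essential.

For a quick look while you build strains, run TCA extracts on a gel with 25 to 50 µM Phos-tag and blot for Rpt6. A shift that disappears with lambda phosphatase is good evidence, though some phosphorylated forms won't shift.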